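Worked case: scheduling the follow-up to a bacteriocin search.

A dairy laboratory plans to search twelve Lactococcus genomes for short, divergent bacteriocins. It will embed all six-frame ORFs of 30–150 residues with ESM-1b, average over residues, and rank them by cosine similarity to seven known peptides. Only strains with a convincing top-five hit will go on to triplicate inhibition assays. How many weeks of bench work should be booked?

The schedule depends on a shortlist drawn from a very large pool by a score that ignores magnitude. If magnitude helps to distinguish true matches, unrelated items pointing the same way can displace them, and a larger pool supplies more such rivals.

This probably explains why cosine ranking of ESM-1b vectors can miss a real microcin with every query, although the explanation is untested and results differ between laboratories. For lactococcal peptides it is only a suspicion. If it applies, productive strains will be dropped and too little time booked.

Settle the metric before the calendar. Keep the averaged vectors unnormalized, and take a whole genome containing a known bacteriocin. Search it with the other known peptides, excluding self-matches, under cosine, Manhattan and Euclidean distance. A suitable metric should place the target in the top five. Start from Manhattan or Euclidean, retaining cosine only if it does at least as well. Then rank all twelve genomes with the metric that passes, count the strains with convincing hits, and book three assays for each.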